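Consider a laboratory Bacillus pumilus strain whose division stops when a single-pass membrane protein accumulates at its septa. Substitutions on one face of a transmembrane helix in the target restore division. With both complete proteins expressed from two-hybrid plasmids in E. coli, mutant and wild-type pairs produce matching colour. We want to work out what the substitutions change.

Inhibition requires both recruitment and an effect after arrival, so resistance can arise at either stage.

Reporter colour reflects any contact joining the fusions, at plasmid-driven levels in another host. Septal recruitment requires a particular contact under native conditions. That contact can therefore fail while colour persists. Overexpression or additional contacts might explain this, although the cause and frequency are unestablished.

It follows that recruitment needs its own measurement. Replace the native target gene so that wild-type protein cannot contribute, and image fluorescent inhibitor with an independent ring marker. Calculate R = marked rings containing inhibitor / all marked rings. With intact, similarly abundant fusion, a collapse in R relative to wild type indicates failed recruitment.

It also follows that the binding probe should contain only what localization requires. Find a stable segment that localizes alone, if there is one, regardless of inhibition. Retest it against each target beside full-length inhibitor, and confirm by native co-immunoprecipitation.

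Finally, hyperactivity typically shortens cells lacking inhibitor. Thus low R, weaker segment binding and normal length support impaired recruitment, whereas preserved R or short cells suggest examining activation or tolerance.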